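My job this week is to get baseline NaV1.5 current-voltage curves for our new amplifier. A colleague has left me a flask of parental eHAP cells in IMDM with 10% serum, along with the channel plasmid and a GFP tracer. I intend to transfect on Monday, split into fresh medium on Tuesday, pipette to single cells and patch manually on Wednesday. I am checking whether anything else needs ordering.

The eHAP name makes me pause, because its BeHAPe derivative is awkward to patch. Those cells, which lack the beta/MPZ family, bleb after fresh medium or pipetting shear and then resist sealing. For them I would need conditioned medium started over a week earlier, a 10 µm mesh and a tight limit on time in the bath.

My flask, though, holds the parental line, which doesn't show that blebbing. The trait probably arose from an off-target mutation in the derivative, so I have no reason to delay for a batch of medium or buy mesh.

I'll keep my schedule. On Tuesday I'll detach the cells as usual, resuspend them in fresh medium, triturate until they separate and seed them sparsely. On Wednesday I'll choose isolated, healthy green cells, compensate the series resistance and run the voltage steps. If seals are poor, I'll start with the normal suspects, such as dirty pipette tips, solution osmolarity and culture health. Nothing extra needs ordering.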